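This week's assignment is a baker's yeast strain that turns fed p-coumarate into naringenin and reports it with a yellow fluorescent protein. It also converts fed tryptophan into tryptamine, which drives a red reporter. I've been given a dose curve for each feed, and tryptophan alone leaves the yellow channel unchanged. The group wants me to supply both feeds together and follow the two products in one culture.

Before reusing those curves, I need a condition nobody has run. Tryptophan is no precursor of naringenin, but it might change p-coumarate uptake, enzyme levels or the cells' general state. None of that need show while p-coumarate is missing. Quinate behaves this way in *Corynebacterium glutamicum* ΔcatB, strengthening a benzoate-driven muconate signal unless qsuB is deleted. That is narrow evidence, and my yeast could show enhancement, suppression or nothing.

I'll pick unsaturated doses in the final strain and grow independent cultures with neither feed, p-coumarate (A), tryptophan (B) and both. I'll track growth and read both colors by cytometry. For yellow, I'll compute E = (F_AB − F_B)/(F_A − F_none), then reverse the roles for red. Values within replicate scatter of 1 support using the curves at those doses.

Otherwise, I'll titrate the co-substrate down, without assuming a trace is harmless, and retest with only the affected reporter. If an enzyme plausibly links the pathways, I'll delete it, repeat the four conditions and recalibrate both sensors. Any claim of extra naringenin waits for HPLC.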